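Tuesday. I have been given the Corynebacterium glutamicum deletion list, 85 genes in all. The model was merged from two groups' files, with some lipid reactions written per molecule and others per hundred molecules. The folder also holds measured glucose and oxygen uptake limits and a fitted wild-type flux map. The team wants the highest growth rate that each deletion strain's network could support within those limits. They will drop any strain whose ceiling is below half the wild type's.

Multiplying a reaction's coefficients by θ divides its flux by θ without changing any chemistry. Those lipid fluxes will therefore differ a hundredfold according to who typed them in. Can that reach my answer?

It would if my objective added fluxes together. Linear MOMA, quadratic MOMA and total-flux minimization all do, so notation becomes a hidden weight and can even flip a lethality call. If I had been asked for the mutant state nearest the wild-type map, I would minimize changes in metabolite turnover, Σᵢ max(Sₘᵢ, 0)vᵢ with reversible reactions split, because θ cancels in that product.

But the team wants a ceiling. That means maximizing one flux, biomass. Rescaling a lipid reaction along with its bounds leaves exactly the same chemical states feasible, so the maximum cannot change. Ordinary flux balance analysis is right for this job, and the fitted map does not enter the objective.

My steps are these:

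1. I will set the medium and the measured uptake limits, and confirm that each bound is in the units of its own reaction.
2. I will maximize biomass flux subject to Sv = 0 and the bounds, which gives the wild-type ceiling.
3. For each gene, I will use the gene-reaction rules to find the reactions it disables, allowing for isozymes, and fix them at zero.
4. I will maximize the same biomass flux again, record it, and restore the bounds before the next gene.
5. I will divide each value by the wild-type ceiling and mark ratios below 0.5 for removal, along with deletions that leave no feasible state.

Several internal flux patterns may reach the same maximum, but I am reporting only the maximum, so I have no ties to break. I will label the column "maximum model growth," since a newly built strain may grow more slowly. The lipid reactions can stay as written.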